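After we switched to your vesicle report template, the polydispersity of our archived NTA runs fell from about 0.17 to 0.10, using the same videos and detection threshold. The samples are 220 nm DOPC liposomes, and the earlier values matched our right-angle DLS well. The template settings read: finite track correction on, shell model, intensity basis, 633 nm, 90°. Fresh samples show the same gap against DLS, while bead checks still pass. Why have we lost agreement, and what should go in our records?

Most likely the template's intensity basis is making your liposomes look too uniform. Switch back to number weighting and compare its relative variance, (SD/mean)², with the DLS PDI. The videos are unchanged, so the drop comes from processing. Three effects matter.

1. Shell weighting narrows the distribution. At 633 nm and 90° in water, modelled scattering per vesicle peaks near 220 nm and falls almost to zero near 340 nm, suppressing both of your tails. This can account for the whole drop, even with settings that match your DLS.

2. Finite track correction removes artificial broadening. Short tracks give noisy sizes, adding roughly 1/N to the relative variance for N steps. Keep it on, preferably using iterative maximum likelihood, since forcing a lognormal shape can understate the width.

3. DLS polydispersity can exceed the true size variance. It measures the spread of decay rates, which also picks up fitting noise, rare large particles, and rotation or shape fluctuations of nonspherical vesicles. Rigid, uniform beads test neither the vesicle effects nor the shell model.

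To separate the first two, reprocess one archived run four ways, with correction on and off, each on a number and an intensity basis. The combination matching your old method should return about 0.17. Whichever switch produces most of the fall is your main cause.

If a gap well above 0.05 remains with corrected number weighting, measure a fresh sample by DLS at a lower angle, such as 40°. Shape motions contribute less there, so convergence points to them, whereas a growing gap suggests large particles that NTA undersamples. Agreement does not prove either width is true, so cryo-TEM is the fallback if the absolute width matters.

Record the corrected, number weighted mean and relative variance as your NTA result, and do not cite the converted 0.10 as evidence of uniformity. Keep both existing sets of NTA values, labelled with weighting, correction, optical model, minimum track length and software version. Add a dated note that the analysis changed while the raw data did not. List DLS PDI separately with its angle and wavelength, and re-establish any NTA acceptance limits from good batches reprocessed on the corrected number basis.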